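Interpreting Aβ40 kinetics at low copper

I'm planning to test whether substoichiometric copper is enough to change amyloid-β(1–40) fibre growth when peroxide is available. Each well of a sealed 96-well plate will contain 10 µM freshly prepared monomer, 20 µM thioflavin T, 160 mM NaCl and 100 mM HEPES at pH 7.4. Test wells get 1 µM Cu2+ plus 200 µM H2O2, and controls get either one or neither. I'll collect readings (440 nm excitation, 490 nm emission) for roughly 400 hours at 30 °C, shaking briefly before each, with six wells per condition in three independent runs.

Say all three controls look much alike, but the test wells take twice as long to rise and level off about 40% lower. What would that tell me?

The controls do much of the work here. If copper alone and peroxide alone both resemble untreated peptide, neither copper binding nor direct peroxide oxidation is enough to explain the change. The effect needs both, as expected if peptide-bound copper catalyses oxidation. One copper per ten peptides can suffice because the metal exchanges between peptides and turns over, with a twentyfold excess of peroxide over peptide available.

Could the same chemistry simply be destroying the thioflavin T? HEPES outnumbers the dye 5,000 to one and should intercept most freely diffusing radicals, leaving damage concentrated near the copper site. More decisively, losing some dye would mainly shrink the curve or make its plateau drift down. It would not readily make a sigmoidal rise arrive twice as late. Compare half-times after normalising each curve to its own plateau, using the three runs as your independent replicates.

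The plateau carries less information than the timing. Its height depends on how much dye the fibres bind and how brightly it fluoresces, as well as on fibre mass. Oxidised peptide could form fewer fibres or a similar amount of dimmer ones. Pelleting the final samples and measuring the peptide left in solution would distinguish these, if you want to make a claim about yield.

The result would tell you that substoichiometric copper is enough to slow Aβ40 fibre formation when peroxide is available, roughly doubling the time required under these conditions, most likely through copper-catalysed oxidation of the peptide. Report that as slower assembly with a 40% lower final thioflavin T signal.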